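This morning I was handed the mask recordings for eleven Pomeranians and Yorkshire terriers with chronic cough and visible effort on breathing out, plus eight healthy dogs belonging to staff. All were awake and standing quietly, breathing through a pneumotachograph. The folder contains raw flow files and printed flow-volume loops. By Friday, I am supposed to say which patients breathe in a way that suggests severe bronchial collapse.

I shouldn't count on scooping. These patients may empty rapidly and then keep exhaling feebly for most of expiration, which moves too little air to stand out on the printouts. I need flow-time and volume-time plots.

For each breath, I'll time the stretch from flow dropping below a quarter of its peak to the next sustained inspiration, then divide by expiratory time. A median above 0.14 earns a provisional flag once I've excluded leaks and pauses, and remaining volume should plunge early. That cutoff needs checking against blinded bronchoscopy, and normal values won't exclude collapse.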